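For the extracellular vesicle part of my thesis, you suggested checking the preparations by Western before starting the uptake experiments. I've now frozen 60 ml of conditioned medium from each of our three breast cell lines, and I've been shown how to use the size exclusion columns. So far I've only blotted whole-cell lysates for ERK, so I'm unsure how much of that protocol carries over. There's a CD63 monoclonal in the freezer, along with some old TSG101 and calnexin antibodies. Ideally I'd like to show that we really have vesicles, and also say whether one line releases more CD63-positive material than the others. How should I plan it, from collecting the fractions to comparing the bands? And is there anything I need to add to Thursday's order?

Most of your ERK protocol carries over, but you'll have far less protein, and most CD63 monoclonals need non-reducing conditions. Run one gel without DTT or mercaptoethanol for CD63, expecting a smear around 30–60 kDa, and a reduced gel for TSG101 (45 kDa) and calnexin (90 kDa). Test all three on 20 µg of cell lysate before Thursday so you can replace any failures.

Thaw the medium at 4°C, spin at 2,000 g for 20 minutes, and concentrate it to your column's loading volume. On a pilot run with spare medium, collect 0.5 ml fractions (for a 10 ml column) and blot across them. Vesicles should emerge just after the void volume, ahead of bulk protein. Pool those same fractions for each line, concentrate to about 100 µl, and reserve some unlysed. Lyse the rest with concentrated RIPA and load about 20 µl beside cell lysate.

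You want CD63 and TSG101 together, with calnexin strong in cells but faint or absent in vesicles. If the medium contained serum, process unconditioned medium too. If you froze it without spinning out cells, debris may give you calnexin, and you'd be better off collecting again. Book electron microscopy and particle tracking, since markers alone don't prove vesicles.

To compare release, load material from equal numbers of cells, counted at harvest, because equal protein loading can erase the difference you're after. Quantify the whole smear on one unsaturated blot, with a dilution series to check linearity. Your single batches give a preliminary answer. A firm claim needs three independent collections with matched conditioning times and high viability, and more CD63 could mean either more vesicles or more per vesicle.

On Thursday, order 100 kDa centrifugal concentrators in large and small sizes, non-reducing sample buffer, low-binding tubes and a micro BCA kit. Add a CD9 or CD81 antibody too, in case one line's vesicles carry little CD63.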